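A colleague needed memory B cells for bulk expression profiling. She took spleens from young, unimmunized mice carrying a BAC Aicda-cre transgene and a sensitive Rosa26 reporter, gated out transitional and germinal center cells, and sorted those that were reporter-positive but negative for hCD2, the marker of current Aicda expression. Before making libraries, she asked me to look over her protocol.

Measure labeling in transitional T2 cells before calling this sample memory. Developing B cells can trigger Cre and stay labeled as mature naive cells, so gating out transitional cells leaves their descendants in the tube. In each mouse, divide the labeled fraction of T2 cells by that of mature non-germinal-center cells. A ratio near one suggests that development explains most of the label. She should then sort again, requiring independent evidence such as class switching, even though some true memory will be lost. Results vary between laboratories, so her own mice must settle the question.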